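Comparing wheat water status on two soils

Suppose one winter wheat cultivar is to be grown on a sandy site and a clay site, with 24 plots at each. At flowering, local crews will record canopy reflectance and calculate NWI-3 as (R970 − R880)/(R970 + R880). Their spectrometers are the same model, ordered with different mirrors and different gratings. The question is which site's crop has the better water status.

Read the same wet and dry plots simultaneously with both setups, each operated as usual, before comparing sites. Configurations differing in mirrors and grating give offset wheat NWI-3, an effect reported only in passing for one model. It could pass for a soil effect, and you cannot count on white referencing to remove it.

Inspect the paired differences, since correlation does not establish agreement. Pool if they are negligible beside the effect sought. If they are systematic, try adjusting by their mean, or a line if they change with the index, and verify on other plots. With large erratic differences or no pairs, compare only within each setup.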